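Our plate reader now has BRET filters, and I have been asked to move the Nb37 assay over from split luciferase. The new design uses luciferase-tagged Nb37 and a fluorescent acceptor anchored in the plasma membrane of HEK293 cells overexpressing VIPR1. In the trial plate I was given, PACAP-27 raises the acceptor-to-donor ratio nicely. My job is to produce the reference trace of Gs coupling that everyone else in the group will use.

Nb37 recruitment carries a Gq/11-dependent component when a receptor activates both Gs and Gq/11, as VIPR1 can at the cell surface. BRET watches that same recruitment, so taking an emission ratio will not make it specific. An untreated reference could pass off a brief Gq/11 burst as early Gs coupling.

I will therefore give half my cells 1 µM YM-254890 to shut down Gq/11, wait 30 minutes at 37°C, and measure without washing it out. The other half will receive 0.1% DMSO. With substrate present, I will collect 5 minutes of baseline, then 30 minutes after peptide or vehicle. Each well's ratio gets divided by its baseline average, and I will subtract the vehicle mean from the peptide mean within each half.

The YM-254890 trace becomes our Gs reference. Its gap from the DMSO trace roughly measures the Gq/11 share.

The evidence comes from split-luciferase assays, so I cannot assume the size of that gap with this readout and peptide. I can drop the inhibitor only if the two traces match throughout.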